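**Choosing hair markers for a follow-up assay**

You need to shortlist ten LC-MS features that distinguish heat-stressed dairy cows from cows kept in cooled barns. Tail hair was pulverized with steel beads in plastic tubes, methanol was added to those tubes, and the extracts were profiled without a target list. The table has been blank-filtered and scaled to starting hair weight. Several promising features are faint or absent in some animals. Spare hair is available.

**Possible cause.** Steel beads abrade the tube wall, and methanol extracts contaminants from the worn plastic, including heavy-duty grades. These can suppress compounds that elute alongside them, so your ranking may partly reflect tube wear. Blank filtering leaves that distortion in place.

**Check.** Mill tubes containing only beads. Extract some directly and give the others a mock transfer to clean tubes first, then compare total signal and feature numbers. Support for this remedy is limited, and the gain depends on your consumables.

**Remedy.** Before shortlisting, prepare the spare hair again, keeping extraction solvent out of the milled tubes.

1. Give new milling tubes three methanol rinses. Give the beads three washes in water and three in isopropanol. Let everything dry.
2. Dry the washed hair under vacuum to constant mass, which takes around five hours.
3. Grind short lengths dry with three beads for roughly 30 seconds, or the shortest time at which blank-filtered feature counts stop rising.
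4. **Move the dry powder to a clean, tared tube and weigh it.** This is the essential step. Leave the beads and clinging residue behind, with no scraping or rinsing.
5. Sonicate it in 1 mL of methanol for an hour in an ice bath, then spin until clear.
6. Vacuum-evaporate a fixed volume of supernatant in a clean tube at room temperature. Take it up in 100 µL of 1:1 acetonitrile and water and move it to a glass insert. If you lack an evaporator, inject small volumes and expect up to tenfold greater dilution.
7. Use pooled extract to select an injection volume that maximizes features with little saturation.
8. Remove features below three times their level in blanks taken through all these steps. Divide the remaining intensities by transferred powder mass.

**Before ranking.** Inspect the cow samples for polymer series, since debris can carry over and empty tubes may not wear like full ones. Then choose your ten candidates from the new table.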